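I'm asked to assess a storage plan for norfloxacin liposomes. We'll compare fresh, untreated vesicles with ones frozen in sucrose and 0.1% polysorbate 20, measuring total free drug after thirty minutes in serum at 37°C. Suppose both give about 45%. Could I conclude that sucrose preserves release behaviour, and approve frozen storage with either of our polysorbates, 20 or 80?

That would stretch one endpoint into a curve, and one additive into a family. Opposing changes can cancel at a single time, and near relatives needn't tolerate the same processing. Here, leakage on thawing could hide slower release afterwards, so I might approve a different profile and an unusable substitute.

Ciprofloxacin liposomes give me reason to suspect both. Frozen with polysorbate 20 or Brij 30, they gain a burst, but the remainder releases at roughly half the unfrozen rate. With polysorbate 80 they agglomerate despite sucrose, and the reason is unknown. Norfloxacin needs its own checks.

I'll add a time-zero measurement of percentage free drug and compare 100 × (R30 − R0)/(100 − R0) between preparations. Both that value and R0 should match if release is preserved. I'll test-freeze polysorbate 80 separately, looking for deposits or clouding over thirty minutes after thawing.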